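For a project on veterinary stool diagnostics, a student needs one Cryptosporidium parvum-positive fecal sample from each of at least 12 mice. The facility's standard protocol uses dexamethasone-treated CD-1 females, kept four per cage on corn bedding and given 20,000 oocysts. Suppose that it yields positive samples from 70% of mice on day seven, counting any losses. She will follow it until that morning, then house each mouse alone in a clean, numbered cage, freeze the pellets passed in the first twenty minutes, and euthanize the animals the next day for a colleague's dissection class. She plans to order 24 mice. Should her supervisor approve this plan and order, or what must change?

The expected yield is 24 × 0.70 = 16.8 positive mice, with a binomial standard deviation of about 2.2. If the mice behave independently, the chance of at least 12 positives is about 99%. Losses are already included, so the remaining issue is whether the facility's figure applies to these animals.

Her mice and the facility's have the same strain, sex, immunosuppression, dose, bedding and group size until the morning of day seven. Isolation earlier in the week could reduce shedding by ending exposure to cagemates' feces, but pellets passed within twenty minutes of the move reflect an infection already established. The night alone and the euthanasia both follow collection and cannot affect it. Swallowed oocysts could pass through an uninfected mouse under either arrangement, but the requirement is a positive sample, which that would still be. Freezing harms oocyst viability, which is not required, while preserving DNA and antigen for detection.

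The short collection window could miss a few animals, although mice usually defecate promptly in an unfamiliar cage. Even if one in ten produced nothing, the expected yield would be about 15, with roughly a 94% chance of success. Cagemates may also succeed or fail together. With six cages, an illustrative within-cage correlation of 0.2 raises the standard deviation to about 2.8 and, taken alone, leaves the chance near 96%. The margin absorbs either effect, and their possibility makes 24 a reasonable number rather than an excessive one.

The supervisor should approve the plan and the order for 24 mice as written. About 17 positive samples are expected, and obtaining at least 12 is very likely.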